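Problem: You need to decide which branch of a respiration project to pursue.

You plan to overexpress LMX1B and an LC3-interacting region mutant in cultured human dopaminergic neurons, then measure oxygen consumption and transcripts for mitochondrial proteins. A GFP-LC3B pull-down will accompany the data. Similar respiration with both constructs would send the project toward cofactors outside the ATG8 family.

Cause of a wrong turn: That decision assumes the mutant has lost the whole family. In human cells, overexpressed LMX1B with a double-alanine core shows reduced LC3B binding but still binds four of six paralogs and activates transcription roughly normally. Unchanged respiration with it would not exclude ATG8 cofactors.

Action: Establish binding before differentiating the neurons.

1. Clone the alanine mutant (positions 0 and +3, where 0 is the aromatic residue) and a deletion spanning −1 through +8. Expect the deletion to weaken all six interactions.
2. Test both, with wild type, against the six GFP-tagged paralogs and a GFP-only control.
3. Blot p62 as a known binder, include 5% inputs, adjust for input and recovered bait, and repeat.
4. Require a large loss with each paralog that wild type binds.
5. Verify protein amount, nuclear entry and DNA binding.

Decision: Lower respiration with a deletion that passes these checks supports ATG8 involvement, though the missing residues might also serve activation directly. Keep the ATG8 branch open until you have measured respiration with that construct.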